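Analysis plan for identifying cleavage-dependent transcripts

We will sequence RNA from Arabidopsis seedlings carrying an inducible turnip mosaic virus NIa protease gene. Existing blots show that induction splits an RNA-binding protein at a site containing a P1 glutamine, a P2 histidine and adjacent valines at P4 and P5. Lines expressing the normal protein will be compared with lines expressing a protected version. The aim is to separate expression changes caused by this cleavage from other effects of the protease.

Most people would first change the glutamine to alanine and call that line protected. Here the alanine could act as P1′, the residue following the cut, for cleavage one position upstream, with the second valine filling P4. Both lines would then contain fragments, and cleavage-dependent transcripts could be missed.

Before making lines, we will inspect the mutant from P8 to P3′, shifting the cut up to two residues in each direction. Any register combining a P4 valine with a P1′ alanine, serine, glycine or threonine will be flagged, even without glutamine. Since the upstream register qualifies, we will convert both P2 and P1 to alanine and inspect again.

Support for this design is narrow, so wild-type, single and double versions, tagged at both ends, will first be blotted with active and inactive protease. Only a version without detectable fragments will advance, however strong its full-length band.

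We will then test each transcript for an interaction between genotype and induction, and repeat the blot on the seedlings used for sequencing.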